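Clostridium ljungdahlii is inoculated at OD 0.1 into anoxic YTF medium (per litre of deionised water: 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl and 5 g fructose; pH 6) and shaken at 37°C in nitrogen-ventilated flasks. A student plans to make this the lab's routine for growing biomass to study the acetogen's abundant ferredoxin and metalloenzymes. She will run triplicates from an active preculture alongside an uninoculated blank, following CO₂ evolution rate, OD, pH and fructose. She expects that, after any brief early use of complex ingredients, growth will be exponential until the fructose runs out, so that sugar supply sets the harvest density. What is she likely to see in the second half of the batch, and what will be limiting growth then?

Growth will stay exponential until fructose runs out only if nothing else becomes restrictive first. The 5 g/L of fructose is about 28 mM, enough for roughly 1 to 1.5 g/L of dry cells at plausible anaerobic yields. The 26 g/L of complex ingredients should comfortably cover amino acids, phosphorus and vitamins, while cysteine supplies sulfur.

Acidification is one risk. Complete conversion could give 55 to 80 mM acetic acid, with only the complex ingredients as buffer. However, this organism tolerates moderate acidity and can divert some product to ethanol, so inhibition should matter mainly once most of the sugar has gone. Nitrogen ventilation also strips CO₂, the acetogen's electron acceptor. This may reduce yield, but fructose breakdown continually regenerates CO₂ inside the cells, and ethanol offers another electron sink.

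Metals remain. The medium uses deionised water and has no trace-element supplement, so iron arrives only incidentally. Assuming a few tens of micrograms per gram of yeast extract and tryptone gives about 0.5 to 1 mg/L, not all of it available. An acetogen's demand is unusually high, because ferredoxin, pyruvate:ferredoxin oxidoreductase, CO dehydrogenase and Rnf all need iron-sulfur clusters. At an estimated 1 mg of iron per gram of iron-replete cells, the supply supports only 0.5 to 1 g/L. These figures are rough, but they suggest iron will run short with substantial fructose left, probably before acidity becomes severe.

Existing enzymes would then keep working, but total catalytic capacity would stop increasing. The CO₂ evolution rate should therefore break from its exponential rise into a plateau or gradual decline, while OD climbs more slowly, perhaps almost linearly, and fructose and pH continue to fall. The sugar may eventually disappear without having limited the growth rate, and the harvested cells risk being depleted in the very proteins she wants.

The expected second half is thus slowed, non-exponential growth, most likely limited by iron. Before adopting the routine, she should run parallel flasks with about 50 to 100 µM anoxic ferrous sulfate, and keep the supplement if it prolongs the exponential phase.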